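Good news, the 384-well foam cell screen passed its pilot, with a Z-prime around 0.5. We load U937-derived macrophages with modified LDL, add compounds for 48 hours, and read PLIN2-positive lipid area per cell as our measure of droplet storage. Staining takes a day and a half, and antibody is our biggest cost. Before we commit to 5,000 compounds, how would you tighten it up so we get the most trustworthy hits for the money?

I'd screen with Bodipy and a nuclear stain, saving PLIN2 for hits. First check on a pilot plate that dye alone holds your Z-prime and recovers the same actives. It also sees lysosomal lipid, so if those readouts disagree, add LAMP1 to see why. If PLIN2 tracks droplets better, keep it and titrate down its concentration and volume.

- Screen at about 10 µM with matched DMSO, one LDL lot, and at least 16 vehicle and 16 ACAT inhibitor wells per plate.
- Flag wells losing over 30% of their cells, and check hits for autofluorescence.
- Retest the best 100 to 150 in triplicate, then run dose responses with PLIN2 and LAMP1. Cationic amphiphiles can trap lipid in lysosomes, and PLIN2 may ring trapped lipid too. That's uncertain in U937s, so check by confocal, counting only PLIN2-positive structures without a LAMP1 rim as droplets.
- Confirm finalists by measuring free and esterified cholesterol, ideally in primary macrophages.

Keep the fixed plates sealed and cold so you can immunostain just the hit wells.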